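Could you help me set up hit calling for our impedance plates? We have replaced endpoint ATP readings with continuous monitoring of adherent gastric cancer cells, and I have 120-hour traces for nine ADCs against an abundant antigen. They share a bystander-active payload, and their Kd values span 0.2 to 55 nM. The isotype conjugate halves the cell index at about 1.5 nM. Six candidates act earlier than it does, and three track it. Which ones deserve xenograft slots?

The usual rule requires beating the isotype, but that could eliminate your best ADC. Occupancy at the isotype IC50 is C/(C + Kd), or about 3% for your weakest binder. Background killing masks its activity on any instrument. In tumors, it may penetrate farther and clear more slowly than tight binders.

Allocate slots across affinities among sound conjugates that bind specifically and internalize. Include the isotype, match molar doses and loading, and reduce doses threefold until groups separate. Measure circulating antibody for at least three weeks, and choose after six to seven weeks of watching for regrowth.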